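Sorting B cells with mutated antibody genes from mouse spleen usually relies on the surface marker GL7. I read today that this misses one mutated population, probably because cells lose GL7 as they mature. Dropping the marker admits unmutated cells, so the answer is to read it together with a maturation reporter.

I also read about proton currents in small, fragile immune cells from tumours. Electrical leak distorts the voltage at which their tiny currents reverse, so demanding the textbook value would probably reject many valid recordings. The channel can be identified by its pH response and a blocker instead. Both rules mistake a typical feature for a necessary one.

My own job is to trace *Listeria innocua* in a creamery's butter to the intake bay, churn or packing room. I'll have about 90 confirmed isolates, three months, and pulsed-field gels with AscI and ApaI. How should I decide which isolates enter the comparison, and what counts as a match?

The tempting rule is to demand two matching patterns. That gives ApaI the veto held by GL7 or the reversal voltage, and any clone unable to satisfy it would disappear from butter and source alike. I might then blame whichever room shared a minor strain with the product.

Entire *L. innocua* clones do give good AscI patterns without usable ApaI patterns, for reasons still unconfirmed. I'll therefore admit every acceptable AscI pattern and cluster on those, keeping ApaI as added information. After a failure I'll try one fresh plug, with a control that ApaI cuts. If the control and the plug's AscI digest succeed, a second failure goes into the pulsotype as "ApaI non-typeable".

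Unlike a bright reporter or a pH response, shared failure offers little positive evidence of identity. Before naming a room, I'll sequence the genomes of representatives from each such match.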